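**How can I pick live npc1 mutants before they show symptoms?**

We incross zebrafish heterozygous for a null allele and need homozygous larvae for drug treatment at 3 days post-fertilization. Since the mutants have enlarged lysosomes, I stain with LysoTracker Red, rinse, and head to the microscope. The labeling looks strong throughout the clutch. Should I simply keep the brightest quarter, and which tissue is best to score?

Score the olfactory placodes, just in front of the eyes, but **give the larvae about two hours in dye-free water first**. When you are looking now, mutants have only a slight edge, so your brightest quarter is likely to include siblings that later look cured. With time, normal placodes fade and mutant ones stay lit. More rinsing will not achieve the same thing.

After two rinses, stain with 1 µM dye for an hour in the dark, treating some known wild types identically. Rinse three times, then start the two-hour wait in egg water at 28.5°C, still in darkness. Anesthetize small batches with 0.16 mg/ml tricaine and check that your wild types have gone dim. If they have not, replace the water and allow more time. Then keep and rinse the larvae that remain bright. They should come to about a quarter without your forcing a quota.

Validation is sparse, so try one, two and three hours on your own line and genotype both keepers and rejects. Genotype anything a drug seems to rescue, too.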